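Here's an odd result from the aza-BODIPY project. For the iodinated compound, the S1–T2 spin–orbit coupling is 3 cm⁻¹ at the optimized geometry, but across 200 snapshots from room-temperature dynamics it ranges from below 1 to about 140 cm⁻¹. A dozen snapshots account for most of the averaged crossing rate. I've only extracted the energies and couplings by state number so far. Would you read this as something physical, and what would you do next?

My best bet is that T2 changes character between snapshots, so you are combining a weakly coupled ππ* triplet with another that has much more iodine involvement. The enhancement could still be physical, because out-of-plane motion can greatly increase a coupling that nearly vanishes at a planar geometry. If your iodine is directly on the core, bending mixes in high-lying iodine lone-pair (nπ*) states, whose couplings to ππ* states can reach 1,000 cm⁻¹, so a small admixture could be enough. I wouldn't quote the rate yet, though.

1. Compare natural transition orbitals for S1 and T1 to T4 in the dominant dozen, a dozen ordinary snapshots and the optimized structure. An even quicker clue is whether T3 or T4 already has a large coupling at the minimum.
2. Sum the squared S1 couplings over those triplets and their sublevels. A steady sum with coupling moving between roots indicates reordering or mixing, so relabel all snapshots by wavefunction overlap or transition density character. A rising sum suggests real enhancement, provided S1 keeps its character, no higher triplet has entered the set and it survives step 4.
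3. Interpolate about ten geometries from the minimum to two or three extreme snapshots. Smooth growth for a state of consistent character supports vibronic spin–orbit coupling. Watch core puckering and carbon–iodine bending and stretching.
4. Recalculate the minimum and about five outliers with BHLYP, M06-2X or a range-separated functional in the Tamm-Dancoff approximation, or ADC(2). Use about ten singlets and ten triplets, adding roots until the nπ* and carbon–iodine σ* states appear. B3LYP can put the charge-transfer nπ* states over 1 eV too low while fitting the absorption, exaggerating the mixing. If they move up and the spikes shrink, switch functional for the whole set. If the snapshots came from a force field, check its carbon–iodine distances too.
5. Recompute the rate over all accessible triplets, using each snapshot's squared couplings and gaps together, which removes the dependence on labels. Vary the broadening, since a narrow one lets accidental degeneracies dominate.

Rare geometries can legitimately carry most of a rate, but your effective sample is only about a dozen, and fewer if they are consecutive frames. Block-bootstrap the average and expect to need around 1,000 decorrelated snapshots, sampled on S1 if crossing follows relaxation. If that is too expensive, a Herzberg–Teller rate calculation at the S1 minimum is a good fallback, provided the states are well separated there.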